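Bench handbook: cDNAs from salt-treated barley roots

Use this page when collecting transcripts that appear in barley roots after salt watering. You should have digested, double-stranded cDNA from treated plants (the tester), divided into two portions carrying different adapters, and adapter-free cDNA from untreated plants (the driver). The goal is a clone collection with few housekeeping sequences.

1. Mix about 10 ng of each tester separately with 60-fold excess driver in 5 µl of hybridization buffer containing 5% polyethylene glycol (PEG 6000–8000). Excess driver captures shared sequences.
2. Denature under oil and hold at 68 °C for about 45 hours, because long annealing improves normalization and subtraction.
3. Combine without denaturing, which would undo that work.
4. **Raise PEG to 15%** by adding 2.5 µl of 55% stock to the 10 µl. This step makes the wait worthwhile. Only hybrids bearing both adapters amplify exponentially, and the leftover strands are now too dilute to pair readily. PEG raises their effective concentration. Without it, first incubations beyond roughly 18 hours can yield no library.
5. Allow 24 more hours for pairing, then dilute, fill in the ends to create primer sites, and run nested suppression PCR.

If you cannot add PEG, shorten step 2 to about 8 hours and accept weaker enrichment. These timings rest on limited mammalian evidence, so pilot several durations on barley, each with and without the increase.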